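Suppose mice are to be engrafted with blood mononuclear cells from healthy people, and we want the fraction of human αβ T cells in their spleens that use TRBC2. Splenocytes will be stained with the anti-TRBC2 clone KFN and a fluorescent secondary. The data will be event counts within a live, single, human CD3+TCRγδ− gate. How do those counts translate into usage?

Let p be true TRBC2 usage and s the fraction of those cells that stain. The positive gate measures sp, so by itself it cannot distinguish low usage from poor detection.

Detection depends on the clone. On indirectly stained healthy human T cells, JX1.1 scores most, SAM.2 fewer and KFN fewer still. The evidence is thin and varies by lab, so check it with your reagents and in these spleens.

Now add JOVI.1 to mark TRBC1. If each cell carries one chain and TRBC1 resolves fully, the fractions are 1 − p for TRBC1+, sp for TRBC2+, and (1 − s)p for double negatives. Missed cells have become visible.

Normalizing to single positives gives sp/(1 − p + sp). If p were 0.60 and s were 0.50, the raw reading would be 30% and the normalized one only 43%.

We therefore need s near one. Compare clones alongside JOVI.1 on several healthy donors, requiring two distinct clusters with few double negatives or double positives. Confirm the best pair on engrafted splenocytes, then report TRBC2+ cells over all human αβ T cells.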